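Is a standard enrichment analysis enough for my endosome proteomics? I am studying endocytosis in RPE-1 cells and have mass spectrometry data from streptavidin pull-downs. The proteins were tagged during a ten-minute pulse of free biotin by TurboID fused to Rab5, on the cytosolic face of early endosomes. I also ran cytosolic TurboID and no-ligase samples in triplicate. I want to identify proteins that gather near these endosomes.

Yes, test for enrichment over your cytosolic and no-ligase controls as planned. Extra care is needed when cells are coated with cleavable biotin and stripped after uptake, since tags left outside can impersonate endocytosed cargo. That calls for a never-warmed, stripped control and sometimes masking with free streptavidin before lysis. Your enzyme attaches biotin inside the cell, so there is no external coat to remove or mask. Pull-down performance is uneven from lab to lab, so confirm that known Rab5 partners such as EEA1 are enriched in yours.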